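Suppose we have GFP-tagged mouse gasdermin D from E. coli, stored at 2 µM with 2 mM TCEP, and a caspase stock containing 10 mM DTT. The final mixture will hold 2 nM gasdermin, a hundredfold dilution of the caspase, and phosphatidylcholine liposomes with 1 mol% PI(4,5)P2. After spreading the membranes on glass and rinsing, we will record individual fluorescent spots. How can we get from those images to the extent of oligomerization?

Begin with what makes a spot. Let A(n) be the number of assemblies with n subunits per membrane area, r(n) the fraction retained after rinsing, and p the probability that a tag fluoresces. The visible density is

D(n) = A(n) × r(n) × [1 − (1 − p)^n].

A normalized histogram divides by the total density, so any loss shared across sizes cancels. Most of the protein could vanish while the histogram looked unchanged. We must therefore count before we size, and avoid whatever prevents retention. At 2 nM protein, that includes 1 mM DTT, TCEP or 2-mercaptoethanol. The procedure follows from this.

1. Use neutral HEPES-buffered saline without reductant. Carryover is stock concentration divided by dilution factor, giving 2 mM/1,000 = 2 µM TCEP and 10 mM/100 = 100 µM DTT. No harmless level is established, so exchange buffers, above all for the caspase. Added oxidant is unnecessary.
2. Find out whether the cysteines are free, since E. coli protein can be S-acylated, mainly at Cys192. Block with N-ethylmaleimide, cleave thioesters with hydroxylamine, capture the exposed thiols and immunoblot. Include no-hydroxylamine and C192A controls.
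3. Incubate cleaved protein with the liposomes for an hour, then form the bilayer. Dilute crowded samples only after incubation, because concentration changes A(n).
4. Calculate density as spots divided by area, corrected for dilution. Run uncleaved protein and a 1 mM DTT sample alongside, expecting fewer spots in each. Other laboratories report mixed results, so this is your check that the effect applies.
5. Fit Gaussians centered on integer multiples of single-GFP brightness. Correct for dark tags using the binomial probability that k of n tags shine, C(n,k) × p^k × (1 − p)^(n − k). Expect mostly dimers and trimers.

Because the images give only the product of A and r, they cannot tell us whether reductant removes an anchor or disturbs assembly.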